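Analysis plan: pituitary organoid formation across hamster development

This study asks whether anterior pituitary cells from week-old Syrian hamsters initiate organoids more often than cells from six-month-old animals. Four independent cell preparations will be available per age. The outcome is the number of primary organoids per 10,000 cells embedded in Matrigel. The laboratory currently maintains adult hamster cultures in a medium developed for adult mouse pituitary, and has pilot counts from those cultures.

We will split every preparation between the existing medium and a reduced version whose only additions to the base are RSPO1, EGF, p38 inhibitor and cholera toxin. The richer formulation restrains neonatal mouse cells, so relying on it could falsely suggest that the ages are equivalent.

We will calculate neonatal-to-adult ratios within each medium and test the age-by-medium interaction, accounting for shared preparations. The reduced-medium ratio will be primary, provided neonatal yield increases and adult yield is maintained. Since the recipe is unvalidated in hamsters, failing either check will prompt factor-by-factor omission tests.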